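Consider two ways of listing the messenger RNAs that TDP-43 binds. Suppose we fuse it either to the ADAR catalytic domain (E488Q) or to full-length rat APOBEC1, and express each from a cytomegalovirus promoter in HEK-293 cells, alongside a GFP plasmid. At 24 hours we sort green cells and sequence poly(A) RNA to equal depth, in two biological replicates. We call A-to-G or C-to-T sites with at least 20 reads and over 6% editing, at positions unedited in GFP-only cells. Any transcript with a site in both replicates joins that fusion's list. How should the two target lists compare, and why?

In each fusion, TDP-43 holds an editor near its UG-rich binding sites. ADAR then edits adenosines in locally paired RNA, whereas APOBEC1 prefers single-stranded cytidines in A/U-rich surroundings.

Could unguided editing dominate instead? It would have to rival editing by a tethered enzyme. The ADAR domain lacks its double-stranded RNA-binding domains, and APOBEC1 binds RNA weakly on its own, so tethering should strongly favour bound transcripts, while the 6% threshold discards low-level activity. We should still expect some reproducible background, especially from APOBEC1. GFP-only cells cannot reveal it, so we would need enzyme-only controls to measure its share or vouch for an individual hit.

We therefore expect the lists to overlap substantially but incompletely, with a shared core of well-expressed TDP-43 targets, often edited in their 3′ untranslated regions. Each list will also have unique entries, because editable bases differ and marginal sites miss the cutoffs. Agreement should be much better for transcripts than for positions, and the shared transcripts are our strongest candidates.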